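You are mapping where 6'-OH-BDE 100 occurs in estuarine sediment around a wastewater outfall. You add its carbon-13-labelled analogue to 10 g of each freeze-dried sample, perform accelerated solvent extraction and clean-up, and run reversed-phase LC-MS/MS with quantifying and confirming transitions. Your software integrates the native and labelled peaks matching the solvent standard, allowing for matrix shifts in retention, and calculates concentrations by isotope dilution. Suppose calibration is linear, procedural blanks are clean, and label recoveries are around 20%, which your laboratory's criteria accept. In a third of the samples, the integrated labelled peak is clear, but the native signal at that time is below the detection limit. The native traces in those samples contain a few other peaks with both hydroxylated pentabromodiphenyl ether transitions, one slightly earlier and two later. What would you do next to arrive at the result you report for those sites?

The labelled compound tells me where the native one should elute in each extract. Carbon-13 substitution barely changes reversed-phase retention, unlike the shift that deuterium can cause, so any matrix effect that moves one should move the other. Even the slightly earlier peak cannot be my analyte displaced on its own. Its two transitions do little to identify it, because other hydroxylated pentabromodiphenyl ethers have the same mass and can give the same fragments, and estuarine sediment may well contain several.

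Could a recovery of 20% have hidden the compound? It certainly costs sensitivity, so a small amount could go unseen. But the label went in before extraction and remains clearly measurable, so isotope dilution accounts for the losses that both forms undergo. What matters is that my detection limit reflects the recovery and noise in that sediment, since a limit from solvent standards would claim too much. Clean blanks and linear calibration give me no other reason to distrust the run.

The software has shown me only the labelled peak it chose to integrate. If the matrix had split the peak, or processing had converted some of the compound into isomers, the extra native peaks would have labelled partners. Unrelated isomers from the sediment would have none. The difference matters most at exactly these sites. Isotope dilution can correct for conversion only while enough native parent remains to measure, and below that point I could call a site negative while its analyte was visible in the next peak. I must therefore read the whole labelled channel before reporting anything. There is also a reason, drawn from limited experimental work on this compound rather than from these data, to expect a partner for the early peak. Both forms of 6'-OH-BDE 100 yield a slightly earlier product, especially after accelerated solvent extraction, although its identity and the fraction converted are not established.

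I would locate the labelled pair in every injection and accept native peaks only where they coelute and show both transitions. Then I would add parent and product areas in each channel, treating calibrants and blanks identically, and calculate concentrations from the summed ratio. Later peaks without labelled partners would be omitted, and samples lacking both accepted native peaks would keep their own detection limits.

Wherever the early peak matches, I would report a flagged, product-only detection with its recovery, describing the concentration as an estimate because the two forms may not respond equally.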